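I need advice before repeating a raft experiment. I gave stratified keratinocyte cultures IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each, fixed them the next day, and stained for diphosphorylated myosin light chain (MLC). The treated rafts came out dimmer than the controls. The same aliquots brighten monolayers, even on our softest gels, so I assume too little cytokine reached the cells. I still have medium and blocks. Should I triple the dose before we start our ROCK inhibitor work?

Keep the dose, because dimmer rafts are what successful stimulation is expected to produce. This cocktail can push MLC phosphorylation up in a monolayer and down in stratified tissue within a day. Softening the substrate does not reconcile them. One untested explanation is that inflammation enlarges the matrix adhesions monolayers pull on while weakening the junctions that suprabasal cells need.

Work through the following steps.

1. Settle delivery by measuring IL-8 or CCL20 in your stored medium. Induction, together with the monolayer response, argues against failed stimulation.
2. Characterize control rafts with both antibodies. Phospho-Ser19 should be cytoplasmic and brightest basally, while phospho-Thr18/Ser19 should ring spinous and granular cells. After treatment, look for loss of both and for incomplete rings.
3. Outline the epidermis, subtract background from its mean intensity, and express treated values as a fraction of control rafts. Repeat for each layer and assess ring continuity. Normalize monolayers separately, and plan replication from variation between independent cultures.
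4. Stain E-cadherin and β-catenin for junctions and keratin 10 for differentiation. Add a 48-hour group, when protein loss is clearer. Junctional mRNA may stay unchanged.
5. Calculate YAP as (nuclear mean − background)/(adjacent cytoplasmic mean − background). Expect it to rise, and junctions to deteriorate, in both models. Neither finding contradicts your dim stain or shows myosin activation.
6. Include inhibitor-only controls. Y-27632 and blebbistatin themselves disturb junctions and increase nuclear YAP in monolayers. The ROCK2 inhibitor KD025 at 20 μM can preserve junctions and restrain YAP with little change in tissue diphosphorylated MLC, though off-target action is possible.

The basis for this expectation is limited, being chiefly antibody staining in one keratinocyte line, so your repeat is a worthwhile check. It will not tell you about force, and another stimulus or time point would need its own test.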